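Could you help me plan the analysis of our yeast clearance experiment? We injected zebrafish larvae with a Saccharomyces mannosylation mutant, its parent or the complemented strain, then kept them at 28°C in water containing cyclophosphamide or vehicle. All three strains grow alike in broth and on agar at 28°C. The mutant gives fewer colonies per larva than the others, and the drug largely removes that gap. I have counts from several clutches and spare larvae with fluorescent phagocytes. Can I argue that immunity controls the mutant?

Test directly whether the drug narrows the gap between mutant and parent, using a strain-by-treatment interaction on log10 burden. Together with your growth controls, that is the usual evidence for immune control, and it suits this experiment.

The same reasoning can mislead in mice, which approach 38°C at night and can be cooled by about a degree by cyclophosphamide. There, the drug may relieve a growth defect missed at 37°C. Your larvae take the temperature of their water, so both groups were at 28°C, where you have already shown normal growth. You need no temperature series or warming control.

1. Confirm from your inoculum counts that the strains started at comparable doses. Set a consistent rule for samples below the detection limit, and report deaths by group.

2. Within each treatment, subtract mean log10 mutant burden from mean log10 parent burden. This gives the mutant's deficit.

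3. Fit log10 burden against strain, treatment and their interaction, with clutch as a block. Report the vehicle deficit minus the drug deficit, with its confidence interval. A clearly positive value means that the mutant gained more from treatment than the parent did.

4. Check that the complemented strain behaves like the parent in both groups. This ties the effect to the deleted gene.

5. Count fluorescent phagocytes in drug and vehicle larvae to confirm that your dose suppresses them, and check that the larvae otherwise look healthy.

If those checks hold, write that the mutant's poor persistence is consistent with increased susceptibility to host immunity. Cyclophosphamide acts broadly, so naming a particular cell type would take a verified, targeted depletion. For the claim you propose, go ahead with the standard analysis.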